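An ingredient added only to support a process can change it when plentiful enough, because feeble interactions add up.

I've read two examples today. Phosphate buffer competes with the substrate of KPC-2, an enzyme that destroys antibiotics. The enzyme therefore seems less efficient than it is, although the curves fit well. Dilute HEPES buffer with salt largely avoids this.

Likewise, a dye that must clump to make hydrogen under light can dissolve in the concentrated ascorbate supplied as an electron source, probably because ascorbate displaces the ions holding the clumps together. Adding iodide brings them back.

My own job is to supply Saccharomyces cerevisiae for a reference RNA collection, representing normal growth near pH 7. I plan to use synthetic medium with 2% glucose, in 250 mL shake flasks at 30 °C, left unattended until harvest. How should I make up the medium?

Ammonium medium acidifies, so I'd instinctively add plenty of buffer. That would be my phosphate or ascorbate, with growth as the process disturbed, and my reference might describe struggling cells. Indeed, at pH 7 even about 35 mM citrate-phosphate causes a long lag, for unknown reasons.

Neither reading supplies the remedy, which is to reduce the buffer's workload. Urea alone can slow growth markedly and raises pH, but 2.5 g/L each of urea and ammonium sulfate preserves growth and cancels much of the drift. I'll use that with ammonium-free nitrogen base, 16.5 mM Na₂HPO₄ and 1.8 mM citric acid, and filter-sterilize. Expecting a fall of 0.3–0.5 units over 48 hours, I'll first check pH and growth alongside ordinary unbuffered medium.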